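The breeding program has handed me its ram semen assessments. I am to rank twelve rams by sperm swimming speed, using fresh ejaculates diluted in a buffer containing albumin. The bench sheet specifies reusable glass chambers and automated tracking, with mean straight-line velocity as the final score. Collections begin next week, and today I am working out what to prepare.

Before I rank anything, I should confirm that the cells swim freely in these chambers. Fresh ejaculated mouse sperm mostly adhere to glass by the head even with albumin present. That does not establish what ram sperm do, but it means I cannot take the buffer on trust.

An anchored cell with an active tail may pass as motile. If a fraction f remains anchored, the mean straight-line velocity falls to about (1 − f) times its free value, so a ram with sticky sperm would look slow.

I will divide fresh ram semen between our ordinary chamber and one with both faces coated in 0.5–1% agarose, dried and then rehydrated. On video, I will classify motile cells as free, sometimes attached or always attached. If plain glass holds only about a tenth or fewer, it can stay. Otherwise I need a coating that reaches that level without weakening the beat.

I will film at a fixed delay after collection, score unattached tracks and list each ram's attached fraction beside his rank.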